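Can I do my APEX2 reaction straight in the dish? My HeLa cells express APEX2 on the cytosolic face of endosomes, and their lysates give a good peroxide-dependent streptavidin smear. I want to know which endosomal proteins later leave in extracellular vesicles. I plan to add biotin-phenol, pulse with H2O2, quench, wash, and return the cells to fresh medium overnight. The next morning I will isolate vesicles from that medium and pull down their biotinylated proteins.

Go ahead and label in the dish. That approach runs into trouble when the targets are vesicles already floating in conditioned medium. Those can stay undetectably labelled despite carrying APEX2, possibly because they are so dilute, and should be concentrated and pelleted before the reaction.

You collect your vesicles from fresh medium added after the pulse. Your proteins therefore acquire their biotin while still inside cells, where your blot shows that the chemistry works, and they carry it out with them. Isolate the vesicles afterwards as planned, alongside the usual no-peroxide control.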